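How can something be broken and still pass its test? Fly neurons made to express a foreign sodium channel for several days almost stop spiking, yet their axonal calcium responses can look normal. Slow depolarisations probably let the calcium in instead.

Or take lamins, which form a mesh inside the nuclear membrane. A mutant that meshes poorly can still sit at the rim, held by its lipid anchor. Both tests accept a stand-in.

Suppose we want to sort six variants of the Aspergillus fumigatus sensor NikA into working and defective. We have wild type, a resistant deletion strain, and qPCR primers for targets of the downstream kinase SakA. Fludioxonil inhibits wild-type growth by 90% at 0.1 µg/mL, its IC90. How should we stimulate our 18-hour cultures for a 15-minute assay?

Again we are grading a component by a distant effect, which something else might supply. The sensor is our spiking or our mesh, and the transcripts are our calcium or rim staining. A dead variant could be scored as partly working.

With lamins you can remove the anchor. Here nobody knows what the stand-in is, but we know when it appears. Induction requires NikA at one and ten times the IC90, and at a hundred times, some occurs with no sensor at all.

So first titrate wild type and the deletion with vehicle, 0.1, 1 and 10 µg/mL. Find the lowest dose that clearly induces wild type and leaves the deletion flat. Score your variants there, with both controls alongside.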